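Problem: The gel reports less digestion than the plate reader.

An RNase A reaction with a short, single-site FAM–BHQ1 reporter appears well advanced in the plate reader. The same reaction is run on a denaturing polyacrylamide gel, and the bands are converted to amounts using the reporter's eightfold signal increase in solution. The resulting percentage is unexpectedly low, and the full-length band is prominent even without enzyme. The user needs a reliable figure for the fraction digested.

**Likely cause:** The eightfold factor is too large for the gel. Most BHQ1 quenching can be lost during denaturing PAGE, making product less than twice as bright as intact reporter. The solution factor can then turn half digestion into an apparent one fifth or less. Chemical modification of BHQ1 is the probable explanation, though it has not been demonstrated for this assay.

**Remedy:** Load the same molar amount of untreated and exhaustively digested reporter beside your samples. Include no-enzyme and inactive-enzyme lanes to identify the intact band by mobility. Scan before staining and subtract background. Calculate f as digested-standard intensity over untreated-standard intensity. For each sample, use product intensity P and intact intensity S to obtain the fraction P/(P + f × S). Repeat the calibration whenever the reporter or gel conditions change.

**Verification:** Compare P + f × S across equally loaded lanes. A rise with digestion means f is too small. A fall means f is too large or material is being lost. Gel and plate-reader rates in the same buffer should now be comparable.

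**Before reordering:** A bright intact band alone does not show that the reporter is faulty. Judge its quenching in solution.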